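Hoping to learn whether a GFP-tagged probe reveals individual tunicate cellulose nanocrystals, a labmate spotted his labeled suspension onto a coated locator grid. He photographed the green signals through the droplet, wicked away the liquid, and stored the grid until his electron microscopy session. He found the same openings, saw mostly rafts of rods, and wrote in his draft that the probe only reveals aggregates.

That conclusion is premature, because the rafts may have formed after the photograph, as retreating water swept rods together. Drying beforehand would largely extinguish GFP.

He should redo it in 1% gelatin, which restrains crystals while allowing both kinds of imaging. Stir 0.002 mg/mL crystals into the same mass of 2% gelatin, keep at 45 °C for 15 minutes, and cool. Blot 5 µL after 2 minutes on the grid, photograph without delay, and dry for TEM, adding no further liquid. Experience beyond bacterial cellulose is lacking, so he should check that local spot arrangements survive.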